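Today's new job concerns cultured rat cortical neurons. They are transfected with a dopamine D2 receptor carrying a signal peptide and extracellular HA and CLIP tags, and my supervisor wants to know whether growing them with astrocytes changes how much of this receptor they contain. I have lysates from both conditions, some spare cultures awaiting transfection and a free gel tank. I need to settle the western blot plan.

Most people would reach for anti-HA, but I could then be measuring only immature receptor. In this layout it can miss the dominant glycosylated form, even in SDS. Whether that happens in neurons is uncertain, so I will probe duplicate lanes with each antibody and quantify from anti-SNAP/CLIP.

Untransfected neurons will reveal nonspecific bands. A spare culture gets tunicamycin throughout expression, starting near 6 µM if tolerated. The slow band that it replaces with a faster one is mature receptor. My total will be mature plus immature signal, background-subtracted and divided by the loading control.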